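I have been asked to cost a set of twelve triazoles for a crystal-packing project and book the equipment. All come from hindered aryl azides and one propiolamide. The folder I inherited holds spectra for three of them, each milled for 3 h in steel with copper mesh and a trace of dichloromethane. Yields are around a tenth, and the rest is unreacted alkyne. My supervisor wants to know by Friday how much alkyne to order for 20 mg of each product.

My order scales inversely with yield, so I need to know whether these yields are representative. Every run was short and had no reductant. I would instinctively leave one out too, since copper metal has to be oxidized to work. Yet sodium ascorbate can activate mesh, possibly by freeing Cu(I) from its oxide film. With that and a full day's milling, most of the alkyne might react. Budgeting from this folder could mean buying several times too much.

I'll first confirm that the azides tolerate heat and impact and contain no sodium azide. Then I'll mill 0.025 mmol of alkyne with 1.5 equivalents of azide, 5.0 mg of sodium ascorbate and eight times the alkyne's weight in acid-rinsed mesh. Dichloromethane goes in at 0.23 µL per milligram of total solids. A twin jar gets no ascorbate. Both run at 30 Hz, with quantitative NMR at 3, 6 and 8 h, and longer if they are still climbing.

The precedent covers very few compounds, so I'll repeat this with my most crowded azide. Then I'll calculate moles of alkyne as target moles divided by the new isolated fractional yield. Meanwhile, I'll reserve whole days on the mill.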